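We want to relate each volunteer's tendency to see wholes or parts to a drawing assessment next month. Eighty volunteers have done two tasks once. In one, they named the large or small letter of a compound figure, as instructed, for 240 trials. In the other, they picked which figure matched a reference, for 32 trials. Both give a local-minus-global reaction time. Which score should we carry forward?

Carry forward matching, even if its split-half is lower. Each score sums trait, daily state and trial noise. Halves share trait and state, whereas separate days share only trait. Hence retest ≈ stability × within-session reliability, where stability is trait variance divided by trait-plus-state variance.

Directed naming probably carries more state, so it looks consistent yet retests around 0.3-0.4. Matching can approach 0.7, although evidence is thin. Its split-half, h, rests on too few trials to cap retest, even corrected to 2h/(1+h). Confirm by repeating both tasks a week later.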